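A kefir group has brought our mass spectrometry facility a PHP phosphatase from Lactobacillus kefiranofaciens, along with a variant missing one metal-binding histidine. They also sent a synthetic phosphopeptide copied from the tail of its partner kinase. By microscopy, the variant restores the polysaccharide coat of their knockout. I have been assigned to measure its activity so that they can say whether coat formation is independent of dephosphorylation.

Most analysts would watch the peptide for an 80 Da loss and, seeing none, report a dead enzyme. But a peptide lacks the folded kinase's contacts, and a histidine variant can ignore peptides while still dephosphorylating the protein. I don't know how widespread that is, so I'll measure the protein itself.

I'll ask for autophosphorylated kinase domain and an additional variant with alanine replacing the motif III catalytic arginine. After finding conditions where wild type works, starting at pH 8 with 1 mM manganese chloride, I'll incubate each enzyme with kinase for two hours at 37°C, including EDTA and buffer-only controls.

From intact masses, I'll calculate the intensity-weighted mean number of phosphates per kinase and divide by the buffer-only mean, confirming with a phosphotyrosine blot. Only a value near one earns the word "inactive."

The group should repeat their imaging with such a variant, properly folded and expressed. A missing coat would point to catalysis. A restored coat with hyperphosphorylated kinase would support their idea.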